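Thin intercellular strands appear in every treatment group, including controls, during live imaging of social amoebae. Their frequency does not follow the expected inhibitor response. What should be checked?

Check first which inhibitor you used. In vegetative Dictyostelium, latrunculin A or B can induce nanotubes despite disrupting F-actin, possibly because microtubules support them. Use 50 µM cytochalasin D to suppress them instead. This may vary with species, stage and medium, so compare vehicle, cytochalasin D, 10 µM latrunculin B and both drugs for 20 to 60 minutes. Expect many tubes with latrunculin alone and essentially none in either cytochalasin group.

Check also whether the strands are retraction fibres or tethers left as cells pull apart. Strands in controls are normal, and actin inhibitors can create more as cells round up. Record every 5 to 10 seconds to see how they form, and take z-stacks with a membrane marker. Retraction fibres usually run along the glass, while bridges hang above it. Strands between daughter cells are cytokinetic bridges. Score each class separately and blind.

Next, confirm that the inhibitor works in the same dish. With latrunculin A at about 5 µM, Dictyostelium should round up and stop moving within minutes, though this does not show that tubes are gone. If it does not respond, try fresh stock and a dose series with matched DMSO. Existing strands may persist, so count new ones before treatment, during it and after washout.

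Then consider density and motility, since both alter how often cells meet. Match seeding density and time since plating or starvation, and express formation per cell contact.

Finally, test for light or handling stress by comparing imaged fields with previously unexposed ones. If imaged fields have more strands, reduce the illumination. Add drugs gently, because shear can pull tethers.

If suspended strands persist despite cytochalasin D, check them for actin and tubulin, and call them intercellular connections until cargo transfer is demonstrated.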